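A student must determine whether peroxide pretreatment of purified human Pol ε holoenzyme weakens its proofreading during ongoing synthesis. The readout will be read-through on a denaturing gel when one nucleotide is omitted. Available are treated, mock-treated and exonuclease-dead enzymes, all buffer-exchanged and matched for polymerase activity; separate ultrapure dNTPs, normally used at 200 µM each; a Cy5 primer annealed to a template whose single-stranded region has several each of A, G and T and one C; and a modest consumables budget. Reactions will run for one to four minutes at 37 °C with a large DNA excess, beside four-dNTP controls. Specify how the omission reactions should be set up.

A labelled primer extends until it reaches a template base whose partner is missing. There it can stall, be shortened, or receive a wrong nucleotide. That mismatch is then either excised or extended, and weaker proofreading favours extension. Buffer exchange makes peroxide damage to the DNA or dNTPs unlikely, while matched polymerase activity removes a simple difference in synthesis as the explanation.

Omitting dGTP looks attractive because the single C gives one clean stop. However, a primer that escapes once then runs freely to the end. At 200 µM, the remaining nucleotides promote both misinsertion and mismatch extension, so even intact enzyme may pass one barrier often enough to compress the difference between samples. Omitting any other nucleotide imposes several barriers, compounding the effect of proofreading, although possibly leaving too little long product to measure.

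Primers can also pass without a normal proofreading challenge. Deamination of dATP gives dITP, which can substitute for dGTP, and deamination of dCTP gives dUTP, which replaces dTTP. Ultrapure stocks and short incubations limit these routes. The larger uncertainty is how readily each mismatch is bypassed in its sequence context, which base counts cannot predict. Choosing one omission in advance therefore risks a false negative, whereas covering all four takes only extra lanes and reagents already available.

Set up four separate mixes, each lacking one dNTP and containing the other three at 200 µM. Run treated, mock-treated and exonuclease-dead enzyme in each, beside the four-dNTP controls, keeping the DNA excess and sampling at one and four minutes. This requires thirty reaction lanes. Quantify signal beyond each stop as a fraction of primers that reached the first stop, so that unused primer does not dilute the result.

Judge the treatment only in omissions where exonuclease-dead enzyme clearly outruns mock, and spend replicates on those. A reproducible shift towards the exonuclease-dead pattern there supports weakened proofreading, while an omission that fails to separate those two controls should be set aside as uninformative.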